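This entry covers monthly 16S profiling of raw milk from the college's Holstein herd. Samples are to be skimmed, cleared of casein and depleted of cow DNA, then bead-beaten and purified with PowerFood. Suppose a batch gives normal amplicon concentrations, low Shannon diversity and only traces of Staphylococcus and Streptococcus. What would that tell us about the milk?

Reads come from the DNA that extraction releases, so a profile reflects both the milk and the way its cells were opened. Vigorous beating alone gives lower diversity and smaller shares of these genera than a procedure joining enzymes, heating and somewhat shorter beating. Amplicon concentrations are comparable, so a normal value does not validate the profile. Work through these steps before interpreting it.

1. Start with roughly 100 µL of depleted suspension, with the DNase inactivated so that it cannot destroy released bacterial DNA.
2. Add 450 µL Solution MBL, 100 U mutanolysin and 1 µL lysozyme (25 µg/mL). Log whether you treat that concentration as stock or final, as it can be read either way.
3. Incubate at 37 °C and 350 rpm for 30 minutes to let these cell-wall enzymes act.
4. Digest proteins with 10 µL proteinase K (12.5 mg/mL) at 55 °C and 350 rpm for 30 minutes. Extending the digestions to an hour makes essentially no difference.
5. Heat at 70 °C for 10 minutes, give four 30-second bead runs at 6.5 m/s, and purify on the column. Omit nothing at first, because the effect is established for the procedure as a whole.
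6. Confirm the effect here, since it differs from lab to lab. Prepare three extracts with enzymes and three without, matching all other handling and PCR. A change in shares or diversity exceeding replicate scatter shows that the enzymes matter.
7. Treat a whole-cell standard of staphylococci, streptococci, Gram-negatives and Corynebacterium likewise. Higher diversity is not proof of accuracy, so look for movement towards the standard's known proportions.
8. Compare gentle and hard beating on the digested standard. Hard settings can be less accurate overall, while gentle ones can under-recover Corynebacterium.
9. Adopt the best-matching setting, and drop the enzymes only if they do little or reduce accuracy. Report the herd's profile from extracts made that way.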